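Immunologists need a negative control to show that T cells respond to one particular molecule. They load the display protein MR1 with a nonstimulating substitute. This reagent is silent on a plate, yet at high doses with dendritic cells it can activate T cells, for unknown reasons. A control's inactivity depends on dose and setting.

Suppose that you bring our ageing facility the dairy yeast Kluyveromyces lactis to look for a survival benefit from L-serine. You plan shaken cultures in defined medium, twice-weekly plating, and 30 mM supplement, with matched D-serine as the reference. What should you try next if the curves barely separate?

We would first examine the reference, since a concentrated substitute may act in its own right and conceal a shared response. D-serine, like the loaded MR1, may have left background. Both cultures could be living longer while you conclude that neither is.

In laboratory baker's yeast, D-serine does nothing detectable at 5 mM but gives a smaller extension than L-serine at 10–30 mM. Its mechanism is unknown, and neither failure to replace the nutrient nor unchanged pH clears it.

Your species needs its own test. Submit both isomers at 5, 10, 20 and 30 mM, with unsupplemented and osmolarity-matched cultures. Plot each against the unsupplemented baseline, and begin pathway work at a dose where only L-serine helps, if there is one.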